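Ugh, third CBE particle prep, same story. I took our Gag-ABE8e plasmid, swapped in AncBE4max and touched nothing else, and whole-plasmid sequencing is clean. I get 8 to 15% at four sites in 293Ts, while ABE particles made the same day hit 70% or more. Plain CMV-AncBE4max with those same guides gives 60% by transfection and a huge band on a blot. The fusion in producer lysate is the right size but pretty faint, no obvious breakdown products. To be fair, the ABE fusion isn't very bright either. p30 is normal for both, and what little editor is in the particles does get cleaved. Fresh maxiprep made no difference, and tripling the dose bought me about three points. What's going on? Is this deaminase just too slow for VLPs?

Probably not speed alone. Strong free editor but faint fusion suggests underloading. Gag and editor are translated together, so native MLV Gag codons can limit supply. ABE8e may be fast enough to cope, and underloaded particles could saturate uptake, explaining your plateau.

1. If the fusion's Gag is native, order it with human-optimized codons, keeping its amino acids, the remaining construct and the Gag-Pol helper unchanged.
2. Make both versions in parallel, measure Cas9 per p30 by ELISA or blotting dilutions, and titrate at matched p30 across your sites. Rescue may be partial, but cargo and editing rising together confirms a supply limit. If cargo stays low, recheck expression and titrate the fusion from 25 to 50% of the Gag plasmids.
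3. If editing still lags, transfect target 293Ts with a UGI plasmid or empty vector, then add particles the next day. Rescue implicates uracil excision, so package extra UGI as a cleavable Gag fusion.
4. Failing that, swap in TadCBEd, keeping both UGIs and checking its window against your sites.

Look for C to G changes in your existing reads, too, as they would support uracil excision.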